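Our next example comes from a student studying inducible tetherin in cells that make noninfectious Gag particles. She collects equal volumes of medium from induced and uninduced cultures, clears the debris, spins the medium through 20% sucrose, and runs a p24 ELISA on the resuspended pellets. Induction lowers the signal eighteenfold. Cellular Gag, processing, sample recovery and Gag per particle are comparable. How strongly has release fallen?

Ask what went into the wells. In whole medium, free p24 can dominate a restricted sample, making an effect of a few dozenfold look like only five- to eightfold. That ratio is a probable lower bound, although labs disagree about the gap, and you would check yours by pelleting.

This student, however, assayed material that had passed through sucrose, leaving the soluble antigen behind. Her readings already represent particles. She should divide the uninduced value by the induced value as usual and report an approximately eighteenfold fall in release.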